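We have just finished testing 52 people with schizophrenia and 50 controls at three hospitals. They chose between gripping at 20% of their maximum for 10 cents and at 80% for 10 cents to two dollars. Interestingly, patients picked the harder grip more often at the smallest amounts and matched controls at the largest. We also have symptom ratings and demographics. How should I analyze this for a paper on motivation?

First find out who picked the harder grip every time. This behavior can be around three times as common in patients, producing an apparent advantage at small rewards while covering up a deficit at large ones. It does not turn up in every lab, so test it in your data. A mixed model alone may handle such a cluster badly.

1. Write down which analysis will be primary, acknowledging that you have seen the averages.
2. Graph each participant's choices by amount, and label always-hard and always-easy responders separately.
3. Report their numbers per group, with Fisher's exact test.
4. Run an identical mixed logistic regression including and excluding them. Use group, reward, their interaction, age, sex and hospital, with participant intercepts and slopes.
5. Present both sets of contrasts and confidence intervals, for every amount and for largest minus smallest.
6. Compare flagged and unflagged people on symptoms and calibrated force, adjusting for diagnosis.

Removing more always-hard patients lowers their average by construction. If the conclusions change, report both the prevalence of inflexibility and the difference among flexible responders. Avoid calling inflexibility high motivation, since its cause is unknown.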